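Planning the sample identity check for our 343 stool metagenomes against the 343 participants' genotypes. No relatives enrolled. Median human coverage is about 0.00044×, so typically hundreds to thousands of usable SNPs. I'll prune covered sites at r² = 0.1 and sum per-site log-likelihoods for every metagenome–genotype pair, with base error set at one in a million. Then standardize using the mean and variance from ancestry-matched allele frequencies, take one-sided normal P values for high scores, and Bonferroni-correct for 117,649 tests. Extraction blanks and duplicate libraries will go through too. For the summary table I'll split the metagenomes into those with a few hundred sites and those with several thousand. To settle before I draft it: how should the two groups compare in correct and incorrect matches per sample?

The score responds mainly to reads carrying an allele absent from the candidate's genotype. Each costs about 13.8 natural-log units, against 0.7 at a heterozygous site. A true donor has almost no such conflicts, whereas a stranger has them at roughly a fifth of common SNPs.

With the donor absent, every score would come from the unrelated distribution, so false matches depend on its upper tail beyond the Bonferroni threshold of about z = 4.9. That tail could be heavier than normal if a few rare alleles, shared by chance, dominated the variance. However, hundreds of pruned sites should supply dozens of conflicts, and common SNPs skew the sum slightly towards low scores, making the test conservative. Even tenfold inflation would give only about 0.5 false matches across the study. Substantial inflation would require a panel dominated by rare variants.

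Sequencing errors and mismapped microbial reads could hide a true match, since actual error exceeds one in a million. At roughly 0.1–1%, however, they add only a few conflicts per 300 sites, against about 60 for a stranger.

Incorrect matches should therefore be essentially zero per sample in both groups, with a nominal expectation of at most 0.05 in the whole study. True-pair scores grow with the square root of site count, reaching roughly z = 10 at 300 common SNPs and 30 at 3,000. Correct matches should be essentially one per sample with several thousand sites and close to one with a few hundred, with any misses concentrated in the sparsest samples.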